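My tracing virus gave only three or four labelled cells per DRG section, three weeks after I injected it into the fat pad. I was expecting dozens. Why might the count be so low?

Your count may be close to normal. Relatively few DRG neurons supply fat, and three or four per thin section can add up to dozens per ganglion. Count a whole ganglion, using serial sections or a cleared whole mount, before changing anything.

If the total is still low, check the level. For the mouse inguinal pad, collect ipsilateral T11 to L3 separately, counting from the last rib. The commonly dissected L4 and L5 ganglia will largely miss it.

Next comes weak retrograde uptake. Assuming this is an AAV, many capsids enter peripheral terminals poorly, and even AAV2-retro can disappoint outside the brain. Try AAV9 or the adipose-tracing capsid ROOT at around 10^13 vg/mL. Expose the pad and spread 2 to 4 µL slowly over several sites, adding Fast Green to reveal leaks onto skin, which would label the wrong neurons.

You could also be missing dim cells. Stain spare sections for the reporter, with an uninjected control because DRG neurons autofluoresce. If many more appear, stain routinely and wait four weeks. If not, check whether your promoter is hSyn, which can express poorly in sensory neurons supplying fat. That varies between labs and may not apply to pad injections, so test it against EF1α in the same capsid.

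To separate virus from technique, inject fluorescent cholera toxin B into two mice the same way and collect after five to seven days. Plenty of cells implicates the virus, while few points to placement or level. The toxin is also your fallback if you only need counts.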